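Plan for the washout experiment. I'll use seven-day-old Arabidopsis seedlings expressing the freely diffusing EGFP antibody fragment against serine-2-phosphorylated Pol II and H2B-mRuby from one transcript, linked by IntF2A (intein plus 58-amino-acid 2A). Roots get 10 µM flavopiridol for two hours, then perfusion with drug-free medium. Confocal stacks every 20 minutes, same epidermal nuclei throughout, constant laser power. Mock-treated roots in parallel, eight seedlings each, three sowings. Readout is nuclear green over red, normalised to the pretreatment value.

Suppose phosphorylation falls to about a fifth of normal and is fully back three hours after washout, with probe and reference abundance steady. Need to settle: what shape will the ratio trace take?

Let's start with why nuclear green should change when total probe is constant. Binding to phosphorylated Pol II holds probe in the nucleus, while free probe exchanges with the cytoplasm. When we remove binding sites, green leaks out and H2B-mRuby stays on chromatin.

Can that exchange keep up? At roughly 55 kDa, the probe should cross nuclear pores over minutes to perhaps tens of minutes. Against two hours of treatment and three of recovery, we expect a lag of about a frame.

We might worry that incomplete cleavage leaves green tethered to H2B. That fraction would give a fixed signal, but it would have to dominate nuclear green to hide the response, which is unlikely with both intein and 2A processing. If a tenth of nuclear green were tethered, a 40% dip would merely become 36%.

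We also have a background of free probe. Suppose, for illustration, that half the starting nuclear green is bound. Cutting that to a fifth gives 0.5 plus 0.1, or 0.6, slightly more once the released probe is shared out. Only an overwhelming excess of free probe would flatten the trace.

So we expect a dip and recovery. The ratio starts at 1, falls during flavopiridol to a trough around washout, then climbs back to about 1 at three hours or shortly after, while mock roots stay roughly level. The trough should sit well above 0.2, with its exact depth set by the bound fraction, so we shouldn't read it as percentage phosphorylation.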